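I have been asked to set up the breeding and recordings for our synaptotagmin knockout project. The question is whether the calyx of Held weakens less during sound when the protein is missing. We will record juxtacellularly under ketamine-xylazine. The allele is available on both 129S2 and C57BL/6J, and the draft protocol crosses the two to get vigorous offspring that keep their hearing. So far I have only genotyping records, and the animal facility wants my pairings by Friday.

The pairings could decide whether I see anything. To detect less depression in a knockout, I need controls that depress clearly, and that F1 hardly does. Its principal neurons fire about twice as fast in silence as those of C57BL/6J, so the synapses are probably run down before any sound arrives.

A depletion model makes this plain. Evoked strength over baseline is about (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. Raising the spontaneous rate pushes both genotypes toward one.

I will therefore pair heterozygotes on pure C57BL/6J and record littermates at 30–60 days. Their hearing can still be normal then, and I will verify it with auditory brainstem responses.

For each cell, I will first count spikes in silence. Cells below 20 Hz tell me most, but only a third to a half will qualify, so getting twelve per genotype means budgeting for up to 36.

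The stimulus will be 400 ms of broadband noise at 80 dB SPL, which should sustain about 150 Hz. A second burst after 40–1280 ms, in 4 s sweeps, will probe recovery. Because the extracellular EPSP's peak merges with the spike, I will use its maximum rate of rise, dividing the mean over the last 50 ms by the pre-sound baseline.

I will plot that ratio against spontaneous rate and compare genotypes separately below and above 20 Hz, since pooling can dilute an effect. Spontaneous and evoked rates must also be similar between genotypes, because a busier knockout could merely look resistant.

The strain evidence is thin and the explanation is inferred, so I will check early controls. Quiet cells should settle near 60% of baseline, with a recovery time constant around 200 ms.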